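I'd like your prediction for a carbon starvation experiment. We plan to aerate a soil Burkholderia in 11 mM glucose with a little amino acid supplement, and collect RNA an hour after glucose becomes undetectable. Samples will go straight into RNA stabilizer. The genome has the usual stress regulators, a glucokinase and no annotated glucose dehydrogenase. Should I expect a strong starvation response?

Transcripts shifting during harvest would worry most people, but your stabilizer covers that. I'd look instead at how you count everything missing as eaten. A quantity defined by subtraction collects whatever else fits the definition, and comes out too large. Genome assemblers meet this when they call every read that fails to match the host bacterial, although many are host repeats.

Your missing glucose may likewise include gluconate, an oxidation product that stays in the medium with all six carbons. The cells could still be feeding at harvest, and you would wrongly conclude that their starvation response is weak.

Lacking an annotated glucose dehydrogenase doesn't prevent this. Such cultures can hold a third or more of their glucose as gluconate, sometimes nearly all, and draw it down once glucose is low. Run a pilot through stationary phase, allowing about 60 hours. Assay glucose and gluconate in the same supernatants, check for 2-ketogluconate, and time your harvest from exhaustion of their sum, confirming that the amino acids are also spent.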